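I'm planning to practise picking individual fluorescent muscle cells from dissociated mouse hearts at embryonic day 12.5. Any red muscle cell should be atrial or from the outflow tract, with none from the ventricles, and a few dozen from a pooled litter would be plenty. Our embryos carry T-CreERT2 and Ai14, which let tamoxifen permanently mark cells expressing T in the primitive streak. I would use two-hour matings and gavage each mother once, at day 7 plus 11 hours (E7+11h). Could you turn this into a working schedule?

The usual approach is to give one dose and collect whatever turns red, and its flaw appears when an early dose is expected to mark only early cells. In T-CreERT2; Ai14 embryos, tamoxifen at E6+8h labels most atrial and outflow muscle and just a third or so of ventricular muscle, although the ventricular progenitors are the first to leave the streak.

Your dose comes at E7+11h, however, and you want the late cells. By then the ventricular progenitors have left and switched T off. Tamoxifen lingers for at least a day, but it cannot act on a period before it was given. In this line, that timing spares the ventricles entirely, so a single gavage does your job.

1. Put the breeding pairs together for two hours, separate them, and record that window as E0. Choose an hour that makes the gavage convenient. Mating at around eight in the morning puts it at around seven in the evening a week later.

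2. Weigh each pregnant female and prepare tamoxifen at 0.08 mg per unit of body weight. That unit is presumably the gram, which would make 2 mg for a 25 g mouse.

3. Gavage once at E7+11h and write down the time.

4. Collect the embryos at E12.5, dissect out the hearts, and pool those showing red fluorescence.

5. Dissociate them by your normal procedure. Expect most cells to be dark, since this dose marks on average a fifth or less of atrial and outflow muscle. That is ample when you need only a few dozen cells.

6. Pick red cells that meet your usual criteria for heart muscle, because the reporter records ancestry and is not itself a muscle marker.

You are not ranking departure times, so additional dosing groups would add nothing. Set up the matings and use the one E7+11h gavage you proposed.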